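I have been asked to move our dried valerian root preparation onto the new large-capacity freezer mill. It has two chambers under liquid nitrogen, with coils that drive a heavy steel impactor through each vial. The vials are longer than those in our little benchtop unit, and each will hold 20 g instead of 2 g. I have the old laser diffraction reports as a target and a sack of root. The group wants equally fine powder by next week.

Most people would turn the rate all the way up and add cycles to cover the bigger load. But this impactor is still moved by a reversing field, so I could overshoot the best rate and get something like double the particle size, with no rescue from extra time. Incomplete strokes might be why, though that is only a guess.

I cannot simply copy our old rate either, since the vial and load have changed, and little is known about how optima transfer.

I will use full 20 g loads at 8, 10, 12 and 15 per second, all with 5 minutes of initial chilling and four 3-minute bursts spaced by a minute of cooling. My score will be D[3,2] = 1/Σ(vᵢ/dᵢ), with vᵢ the share of volume at diameter dᵢ, and I will watch the coarse tail too. If 8 wins, I need to look lower. Close spacing matters, because being off by two could make particles half again as large.

Timing comes second. I will take the briefest run that reaches the plateau, then recheck my rate and those flanking it on new loads.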